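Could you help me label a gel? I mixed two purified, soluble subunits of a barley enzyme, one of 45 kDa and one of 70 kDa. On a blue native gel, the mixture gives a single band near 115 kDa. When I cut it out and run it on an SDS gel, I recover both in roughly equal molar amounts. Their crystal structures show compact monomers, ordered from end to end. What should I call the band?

Call it a probable one-to-one heterodimer. Adding masses becomes unreliable when a disordered subunit slows a complex or forms its own oligomers at the same position, or when a membrane protein carries detergent and lipid. Those cases need purified complexes and individual components as migration standards. Your subunits are soluble, fully folded monomers, so go ahead with the sum: 45 + 70 = 115 kDa, consistent with your equal recovery. Agreement between mass and migration varies among labs, so check that a familiar compact protein runs true on your gel.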